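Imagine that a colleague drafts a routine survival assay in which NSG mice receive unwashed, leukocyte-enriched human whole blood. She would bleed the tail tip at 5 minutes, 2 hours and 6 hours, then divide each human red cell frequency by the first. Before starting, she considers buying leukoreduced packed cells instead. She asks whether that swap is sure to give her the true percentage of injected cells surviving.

A quick analysis of her original design could show survival above 100%, because frequencies with that blood can climb for 2–4 hours.

No, the swap will not give the true percentage. Leukoreduced cells do decline without rebound, so they are a workable choice for measuring clearance. However, some have left the circulation by 5 minutes, and dividing by that bleed hides the loss.

She should make the swap, add a fixed 2-minute baseline, and present her percentages as relative survival with the raw frequencies beside them.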